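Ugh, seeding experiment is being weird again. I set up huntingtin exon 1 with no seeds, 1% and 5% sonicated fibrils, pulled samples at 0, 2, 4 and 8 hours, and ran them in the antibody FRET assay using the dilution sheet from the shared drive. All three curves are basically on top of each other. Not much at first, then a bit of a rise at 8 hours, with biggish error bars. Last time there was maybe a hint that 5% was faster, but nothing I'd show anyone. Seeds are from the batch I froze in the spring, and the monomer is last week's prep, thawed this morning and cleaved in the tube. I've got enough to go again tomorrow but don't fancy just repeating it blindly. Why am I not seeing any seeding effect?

My first suspect is that the inherited dilution puts you outside the assay's useful range. Even at time zero, 5% seeds should ideally read above unseeded, so check the readout before repeating.

- The dilution may be wrong in either direction. Excess protein ties up the antibodies separately, while too little leaves you at background. TR-FRET can need tens of nanomolar aggregated exon 1 (monomer equivalents) in the well, so check what the sheet leaves you with. Even at 500 nM total, 5% seeds contribute only 25 nM. The limit varies by setup, so run threefold dilutions of fibrils and a leftover 8 hour sample, starting at a few micromolar, with and without fresh monomer. A signal that rises on dilution indicates a hook effect.
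- Cleavage may be rate-limiting, making every reaction wait for free exon 1. Run a gel at 0, 15, 30 and 60 minutes. If it's slow, add more protease and add seeds once cleavage is nearly complete.
- The seeds may have clumped or stuck to the tube during storage. Re-sonicate on ice just before use, and compare with fresh fibrils when available.
- The monomer may contain nuclei, masking the added seeds, though your slow rise makes this less likely. Spin it after thawing, ideally at 100,000 g for 30 minutes, and recheck the concentration.

Do the dilution plate and gel first. Then run 0 and 5% seeds plus a seeds-only control, extending to 24 and 48 hours, since you may only be catching the start of growth. Follow a parallel set by ThT or filter trap. If those show seeding and FRET doesn't, the readout is at fault.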